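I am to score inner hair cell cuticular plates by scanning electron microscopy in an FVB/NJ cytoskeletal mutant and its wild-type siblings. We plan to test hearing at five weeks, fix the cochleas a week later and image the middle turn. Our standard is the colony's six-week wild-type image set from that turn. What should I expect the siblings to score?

I will be calling damage from shape against a young standard, which gives me pause. Such counts run high whenever something harmless produces the same outline. In this background there is a candidate: normal plates can enlarge and acquire a small knob by about four months, even with good hearing. Telling that from pathological swelling takes controls of the same age and a view inside the plate.

But that confusion needs animals old enough to have changed. Mine will be fixed at six weeks, within the one-to-two-month period when wild-type plates look regular, and at the very age of the standard.

I therefore expect regular plates in the siblings and a score near zero. I will use the existing images, keep my usual viewing angle, and report affected cells over cells examined for each genotype.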